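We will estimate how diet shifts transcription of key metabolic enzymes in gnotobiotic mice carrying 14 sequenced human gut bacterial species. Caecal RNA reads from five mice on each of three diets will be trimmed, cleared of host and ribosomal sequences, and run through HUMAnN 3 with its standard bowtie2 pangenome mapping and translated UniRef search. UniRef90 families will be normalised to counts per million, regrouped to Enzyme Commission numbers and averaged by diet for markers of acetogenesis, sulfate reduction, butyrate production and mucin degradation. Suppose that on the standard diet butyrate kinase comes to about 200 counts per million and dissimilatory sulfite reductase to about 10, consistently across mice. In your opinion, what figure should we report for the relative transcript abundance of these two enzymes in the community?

Dividing 200 by 10 gives 20 to 1, and HUMAnN already corrects for gene length. That ratio describes the community, however, only if similar fractions of each enzyme's transcripts survive every step.

The weak step is regrouping. A read can align perfectly to a UniRef90 family yet contribute nothing to an enzyme total if that family lacks the relevant EC number in the lookup table. Most families have no EC assignment, and coverage is uneven. Butyrate kinase is a well-recognised family that is routinely annotated with EC 2.7.2.7. Dissimilatory sulfite reductase has several subunits and has changed EC number, so its entries can be unlabelled or filed under another number. With probably just one sulfate reducer among 14 species, losing one or two families could remove most of the signal. The same loss would occur in every mouse, so consistency offers no protection.

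A rough estimate shows the possible scale. If the sulfate reducer supplies 1% of community mRNA and devotes about 1% of that to dsrAB, its central respiratory enzyme, the result would be around 100 counts per million. The observed 10 could reflect a scarce organism, but a tenfold undercount is also credible and would turn 20 to 1 into 2 to 1.

Butyrate kinase also needs careful interpretation. Many major gut butyrate producers use butyryl-CoA:acetate CoA-transferase, while Bacteroides carry kinase homologues without being substantial butyrate producers. Its total therefore need not track butyrate production.

No biological ratio should be reported from these figures alone. The 20 to 1 value describes only EC-assigned signal and probably overstates the kinase's excess, by an amount that needs checking. The reads should be mapped directly to the 14 genomes, with buk, dsrA and dsrB identified by homology, and the length-normalised ratio reported with subunit handling stated. Tracing the dsrAB families through the ungrouped table will show whether regrouping lost them.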